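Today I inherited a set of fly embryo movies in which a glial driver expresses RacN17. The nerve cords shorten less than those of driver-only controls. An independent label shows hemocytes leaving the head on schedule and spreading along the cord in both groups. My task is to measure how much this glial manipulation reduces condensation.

RacN17 gives me pause because, when expressed in hemocytes, it strands them in the head, where they keep laying down collagen IV. Those embryos suffer extra gut and cord damage, so measuring hemocyte dependence requires eliminating the cells instead. Here, though, the transgene is in glia and the hemocytes disperse normally. Nothing is stranded, and I can use the movies as planned. I will calculate S as the decrease in length divided by initial length, over matched ages, and report 1 − S(glial RacN17)/S(control) as the effect of the manipulation.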